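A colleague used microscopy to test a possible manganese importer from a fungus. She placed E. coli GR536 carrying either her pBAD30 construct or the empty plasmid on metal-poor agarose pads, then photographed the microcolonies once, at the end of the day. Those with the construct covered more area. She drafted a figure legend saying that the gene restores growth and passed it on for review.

The legend may credit the gene for what is really damage to the control. Empty pBAD30 promotes lysis by GR536's ϕ80 prophage, and an insert can lessen this without importing anything. A single photograph cannot separate these explanations.

She should add plasmid-free and inactive-importer strains, image every few minutes for bursting cells, and follow parallel liquid cultures with frequent early density readings and plaque assays. If only empty vector suffers, rescue is doubtful. The claim needs an advantage, specific to metal-poor pads, over an inactive control that grows like plasmid-free cells.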